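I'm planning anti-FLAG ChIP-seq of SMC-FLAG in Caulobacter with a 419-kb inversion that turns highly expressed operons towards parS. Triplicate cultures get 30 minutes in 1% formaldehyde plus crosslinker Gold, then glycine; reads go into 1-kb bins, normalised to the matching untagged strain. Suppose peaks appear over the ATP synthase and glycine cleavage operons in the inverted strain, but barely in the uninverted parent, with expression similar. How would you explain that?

Start with how SMC reaches those genes. In Caulobacter, ParB loads it at parS, near the origin, and it then travels outwards, drawing the two chromosome arms together. ChIP gives a population average of where it spends its time, so a local peak can mark a place where it slows down, as well as a place where it loads.

In the parent, these operons are transcribed away from parS, in the same direction that SMC travels. After inversion, their RNA polymerases move towards the incoming SMC. Heavily transcribed operons carry dense trains of polymerases, with nascent RNA and ribosomes attached, so they make substantial obstacles when met head-on.

The alternative worth considering is that highly expressed genes often give spurious ChIP peaks, especially with extensive crosslinking. For that to explain your result, though, the operons would have to be much more prone to nonspecific recovery in the inverted strain. They have the same sequences, similar expression and the same fixation in both strains, so that artefact should appear in the parent too, where you see barely anything. Normalising each to its matching untagged strain also accounts for antibody background and for copy-number changes caused by moving the genes relative to the origin. The difference can therefore be read as a real change in SMC occupancy.

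New loading sites are an unlikely explanation, since the operons have gained no parS sequence. What has changed for both is the direction in which their polymerases meet SMC.

I would explain the peaks as head-on conflicts between transcription and translocating SMC. Complexes loaded at parS pass these operons fairly freely when travelling with transcription, but slow or stall when travelling against it, and so accumulate over the inverted ATP synthase and glycine cleavage genes.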